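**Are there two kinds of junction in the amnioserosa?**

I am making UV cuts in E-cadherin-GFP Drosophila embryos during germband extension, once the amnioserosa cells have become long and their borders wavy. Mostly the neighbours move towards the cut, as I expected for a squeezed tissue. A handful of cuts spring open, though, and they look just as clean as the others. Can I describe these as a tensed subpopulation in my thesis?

**Best answer:** Not yet, because a cut that looks clean in cadherin may also have struck a nucleus. Amnioserosa nuclei often reach past their own cell's apical outline, and hitting one is associated with outward movement. This is only a correlation, but it offers another explanation for your handful. For now, call them unexplained and possibly artefactual.

Cross in histone-RFP and look through the full depth of the nuclei right before firing. Make one series of cuts clear of every nucleus, with the gap set by how far your pilot cuts do damage, and another series directly over nuclei. Image them again, score injury with the direction hidden, and draw up a table of hit or spared against inward or outward. Local tension becomes a candidate only if you still get outward cuts in the spared group.

Be careful with the inward cases too. Ablated cells can lose their microtubules within a minute, so neighbours may be pushing into unsupported cells, and leakage or wound contraction could contribute. Compare straight, curved and tricellular junctions, and look for bulging in live cross sections.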